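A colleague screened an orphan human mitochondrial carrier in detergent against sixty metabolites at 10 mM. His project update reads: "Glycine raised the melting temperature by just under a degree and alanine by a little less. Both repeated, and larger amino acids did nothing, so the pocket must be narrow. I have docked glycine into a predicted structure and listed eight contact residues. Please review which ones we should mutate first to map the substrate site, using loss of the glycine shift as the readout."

Shifts like these appear whenever an additive favors folded protein over unfolded protein, which can happen with or without recognition at a substrate site. Glycine and alanine can add roughly 0.5–1°C to the melting temperature of a mitochondrial carrier nonspecifically, even at 10 mM. That effect repeats well, can be shared by similar molecules, and can lead a screen that lacks the true substrate. The inactive larger amino acids therefore do not establish a narrow pocket.

The mutagenesis depends on settling this. Docking will generally return a pose whether or not glycine binds, so you could spend months mapping a site that does not exist. I would hold the primer order and do the following.

1. Obtain several carriers with known, unrelated substrates, such as the phosphate, ADP/ATP, dicarboxylate and oxoglutarate carriers. This is the essential addition.
2. Melt the orphan and each comparison carrier with no additive, then with each amino acid at 10 and 50 mM. Match buffer, detergent and lipid where possible.
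3. Calculate ΔTm = Tm(with compound) − Tm(without compound) against each protein's own baseline, estimating uncertainty from independent preparations.
4. Compare proteins at each concentration. Prioritize a compound that stabilizes the orphan while the others stay within error. Shared stabilization is probably nonspecific, even if it grows with dose, although a shift well above the panel's still merits follow-up.
5. Test surviving candidates for transport in liposomes, since a selective shift supports only binding. If reconstitution fails, seek genetic or metabolomic support.

The nonspecific effect is known from only a few carriers and its mechanism is unsettled, so use your own panel to judge its size.

Choose mutations once a candidate passes these checks. For now, the update should say that the shifts are compatible with nonspecific stabilization and that no convincing candidate has emerged. If neither survives, broaden the library.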